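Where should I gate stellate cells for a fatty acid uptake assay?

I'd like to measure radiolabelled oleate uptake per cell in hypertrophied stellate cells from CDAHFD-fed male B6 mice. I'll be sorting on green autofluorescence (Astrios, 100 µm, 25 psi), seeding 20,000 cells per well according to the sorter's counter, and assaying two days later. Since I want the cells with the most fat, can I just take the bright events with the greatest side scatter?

Best answer: Aim for the middle of the scatter range. Under phase contrast, about three quarters of the cells from the top look opaque, and their fluorescence fills the cytoplasm instead of sitting in droplets. In the middle, that drops to about half. Rerunning the sample for green purity won't warn you, since both types are bright.

My best guess is that the opaque ones are dead or injured, though some could be alive. Either way, you would be dividing uptake by a count dominated by cells you didn't intend to study. Their share also grows over days in culture, so score the wells again at assay time.

Isolate and sort on one day, and begin with a small tube from each band. Examine both with trypan blue, alongside some unsorted suspension. Count the cells too, because the sorter's counter overstates delivery. Events per well equal 20,000 divided by (recovery × intact fraction), or around 60,000 at 60% recovery with slightly over half intact.

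Set an upper scatter limit if your middle tube clearly wins. If it doesn't, sort the full green population.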